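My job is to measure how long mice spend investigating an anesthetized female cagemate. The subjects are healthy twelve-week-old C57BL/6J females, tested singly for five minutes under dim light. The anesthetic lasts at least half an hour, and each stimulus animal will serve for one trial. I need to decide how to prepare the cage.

The obvious worry is her waking, but the anesthetic comfortably outlasts a trial.

A washed cage removes familiar cues, and a behavior that depends on those can appear absent. Most 13-day-old pups may freeze on clean bedding instead of approaching their mother, probably from unfamiliarity, which is why they get 30 cc of soiled home bedding per 100 cc of clean.

That problem requires an animal that won't move without home odor. Mine are adults of a strain that readily explores clean arenas, as standard sociability tests rely on. I'll wash and dry the cage, lay clean bedding for each mouse, keep the anesthetized female warm and score investigation as usual.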